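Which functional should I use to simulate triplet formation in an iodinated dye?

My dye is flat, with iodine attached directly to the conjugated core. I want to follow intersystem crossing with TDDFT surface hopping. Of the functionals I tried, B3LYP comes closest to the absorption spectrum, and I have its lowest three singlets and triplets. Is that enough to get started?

Not yet. Those states are probably all ππ*, with mutual spin–orbit couplings of a few cm⁻¹. Their strong partners, at hundreds of cm⁻¹, are iodine lone-pair (nπ*) charge-transfer states roughly 2 eV above S1. B3LYP can put these over 1 eV too low while fitting absorption well, exaggerating the mixing.

Run ADC(2), adding singlets and triplets until the nπ* and C–I σ* states appear. Match states by orbital character and keep only functionals that place them well, trying M06-2X and BHLYP first. Then include those high states in your trajectories.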